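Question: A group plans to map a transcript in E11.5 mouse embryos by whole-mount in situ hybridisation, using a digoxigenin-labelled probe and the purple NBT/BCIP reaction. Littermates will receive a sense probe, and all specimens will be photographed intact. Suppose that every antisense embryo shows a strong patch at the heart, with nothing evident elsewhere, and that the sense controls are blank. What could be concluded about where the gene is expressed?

Model answer: General background staining is the usual worry, but the blank sense controls argue against it.

The weaker point is that absence would be judged by eye in an organ crowded against a strongly coloured one. Where structures overlap, signal from both can read as a single patch, and any native colour makes the second source harder to see. Here the liver lies immediately below the purple heart. Cardiac expression would be supported, but "heart-only" might wrongly exclude the liver, and more embryos would merely repeat the same view.

With X-gal at this stage, liver activity can escape notice even in apparently clear embryos, probably through its colour and position. For in situ hybridisation this remains a suspicion, particularly as processing can remove much of the blood colour.

The group should section before calling the liver negative. Xylene can dissolve the X-gal product and is prudently avoided with this precipitate too, for example by cutting frozen sections. They should cut through both organs, verify that the heart signal remains, and look for stain inside liver cells, including erythroblasts, on at least two sections alongside the sense controls. Until then, the liver entry should read "not detected in whole mount".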